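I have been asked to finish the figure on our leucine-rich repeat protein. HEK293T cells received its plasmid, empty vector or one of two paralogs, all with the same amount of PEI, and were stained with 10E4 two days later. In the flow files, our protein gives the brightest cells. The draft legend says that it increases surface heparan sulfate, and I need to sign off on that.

Brighter than what, though? PEI drives heparan sulfate proteoglycans into cells, so all my controls may be depleted. If our protein slows that loss and its paralogs don't, I would get this figure despite identical dosing.

I'll repeat every plasmid with Lipofectamine alongside PEI, add untreated cells, and harvest together without trypsin. Lipofectamine becomes my main comparison once its empty-vector well matches untreated cells. If our protein exceeds untreated cells with both reagents, the legend stands. If it only lifts PEI wells toward untreated levels, I'll describe PEI-dependent protection as the likely explanation.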